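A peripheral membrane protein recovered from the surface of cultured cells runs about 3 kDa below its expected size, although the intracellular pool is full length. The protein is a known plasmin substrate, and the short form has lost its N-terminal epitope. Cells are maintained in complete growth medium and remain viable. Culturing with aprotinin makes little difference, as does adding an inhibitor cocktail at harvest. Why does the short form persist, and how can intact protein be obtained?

Most likely the protein is clipped on the cell surface during culture, so inhibitors at harvest come too late. Being a plasmin substrate doesn't establish plasmin as the culprit, and aprotinin normally inhibits even cell-bound plasmin. I would consider these causes in order:

1. Another protease from the serum or cells is responsible, alone or alongside plasmin. On endothelial annexin A2, plasmin and a chymotrypsin-like activity, probably from serum, can make nearly identical fragments, so blocking either leaves a short form. Your protein may differ, but try culturing with fresh chymostatin (30 µM) plus α2-antiplasmin (0.66 µM). Alternatively, wash well and switch to serum-free medium, or test GM6001 (10 to 25 µM) and E-64 (10 µM) separately.
2. Previously clipped protein is lingering. Strip the surface, using a brief EDTA wash if binding is calcium dependent, and let it repopulate under inhibition.
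3. Aprotinin is underdosed against plasmin continually generated from serum plasminogen. Use 100 to 200 KIU/mL, refreshed daily, or plasminogen-depleted serum.

To distinguish these, strip parallel wells and let them recover for 6 to 24 hours in complete medium alone, with fresh aprotinin, or with chymostatin and antiplasmin singly and together. Include serum-free medium with and without GM6001 or E-64. Blot with N-terminal and core antibodies. Rescue by stripping plus aprotinin points to plasmin, rescue only by the pair suggests two proteases, rescue only by serum removal points to another serum-dependent protease, and persistence without serum implicates the cells.

Harvest from the best condition on ice with inhibitors, avoiding trypsin, which can make a similar cut. If you just need intact protein, purify the intracellular pool or express it recombinantly, although surface-specific modifications may be missing.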